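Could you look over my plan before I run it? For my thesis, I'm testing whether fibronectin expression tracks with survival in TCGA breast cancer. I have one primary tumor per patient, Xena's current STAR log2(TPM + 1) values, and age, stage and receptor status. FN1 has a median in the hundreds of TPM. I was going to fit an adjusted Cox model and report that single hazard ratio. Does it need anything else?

Your plan is sound. I would ask for parallel models on a second quantification if the gene were near or under 1 TPM, because with so few reads the processing can change who ranks high or low. Your FN1 values are in the hundreds, so go ahead with the file you have. Standardize the already logged values, enter them as a continuous term alongside your clinical covariates, and test proportional hazards. Then give the hazard ratio per standard deviation with its confidence interval, and name the pipeline and data release.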